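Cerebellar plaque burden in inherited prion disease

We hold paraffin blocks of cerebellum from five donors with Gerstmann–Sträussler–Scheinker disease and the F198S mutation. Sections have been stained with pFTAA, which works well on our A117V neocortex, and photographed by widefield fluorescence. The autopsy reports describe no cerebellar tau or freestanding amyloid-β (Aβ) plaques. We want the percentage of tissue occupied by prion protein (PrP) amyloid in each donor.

Measure these cores with thioflavin S. In F198S cerebellum, pFTAA and HS-84 can leave genuine PrP amyloid dark while lighting a rim that is probably Aβ, even without tau or freestanding Aβ plaques. Thresholding may miss essentially all core area.

1. Stain neighbouring sections with thioflavin S, pFTAA, a mid-region PrP antibody and an Aβ antibody. Terminal PrP antibodies miss cores. Keep formic acid off dye sections, because it disrupts amyloid.
2. Include the A117V neocortex to reveal failed staining. Its brightness cannot validate pFTAA for F198S.
3. Locate thioflavin-positive, PrP-positive cores first, so that pFTAA cannot decide what counts as a plaque.
4. Score cores and rims separately, checking Aβ in every donor, because rims vary. Retain pFTAA only if it reproduces the cores.
5. Trim Aβ rims from the masks using both immunostains, since thioflavin S also binds Aβ.
6. Calculate load as 100 × confirmed core area / sampled tissue area. Report total PrP-immunopositive area separately, because it includes nonamyloid deposits.

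The evidence is qualitative and limited, so test rim identity by Aβ double labelling.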